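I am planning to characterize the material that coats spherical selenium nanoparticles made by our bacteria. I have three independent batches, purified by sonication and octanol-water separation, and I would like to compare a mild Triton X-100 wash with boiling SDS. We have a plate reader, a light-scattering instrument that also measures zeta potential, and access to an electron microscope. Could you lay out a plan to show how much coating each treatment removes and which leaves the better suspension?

Measure cap composition and aggregation separately after each detergent. Triton removes less of the lipid-rich cap than boiling SDS but can aggregate particles more, so ranking by material lost can mislead you.

1. Split each batch into untreated, Triton (2%, 27°C, 20 minutes) and SDS (10%, 100°C, 30 minutes) portions. Wash all twice in water and measure in triplicate.
2. Include SDS portions boiled for 0 and 10 minutes. Diameter may show no significant change or rise stepwise with cap loss, even for the same strain, and the cause is unknown.
3. Pellet and resuspend the particles. Assay supernatants separately so that detached material is not counted as cap.
4. Measure carbohydrate directly on the particles with phenol-sulfuric acid at 490 nm, since stripping misses tightly bound material. Selenium interferes, so add chemically made selenium nanoparticles to the sugar standards to match each sample's background absorbance.
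5. For protein, spot particles on filter paper, rinse in methanol, stain with Coomassie and destain. Read the eluted dye at 595 nm against albumin.
6. Extract lipids with 2:1 chloroform:methanol and run a sulfo-phospho-vanillin assay at 540 nm against oleic acid. This misses saturated fatty acids.
7. Express each component per milligram of dry particles, and calculate the fraction removed as 1 − treated/untreated.
8. Record diameter, polydispersity and zeta potential in water. Growth suggests aggregation, but constant size does not prove an intact cap.
9. Examine several electron microscopy fields, because clusters and single particles can coexist and high polydispersity makes light-scattering diameters unreliable.

Expect Triton to increase diameter, usually with little protein or sugar loss. Expect SDS to remove most protein without leaving the particles bare, possibly broadening the distribution and weakening the negative zeta potential. Support for this ordering is narrow and results elsewhere are mixed, so confirm both direction and magnitude in your batches.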